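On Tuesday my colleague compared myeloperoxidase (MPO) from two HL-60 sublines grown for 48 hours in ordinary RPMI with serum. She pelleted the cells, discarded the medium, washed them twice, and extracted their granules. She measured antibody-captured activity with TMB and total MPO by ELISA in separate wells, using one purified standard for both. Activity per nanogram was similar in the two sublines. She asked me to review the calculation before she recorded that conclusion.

The enzyme came from the granules of washed cells. Dividing activity by antigen becomes misleading when MPO has been secreted into culture medium, where hydrogen peroxide permanently inactivates a different share in each line while the ELISA keeps counting it. Such experiments need catalase during conditioning and collection, followed by immunocapture to remove the catalase. Her MPO never sat in the medium, and catalase outside cells does not improve the specific activity inside them. Her calculation is appropriate, and she can record the conclusion as it stands.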